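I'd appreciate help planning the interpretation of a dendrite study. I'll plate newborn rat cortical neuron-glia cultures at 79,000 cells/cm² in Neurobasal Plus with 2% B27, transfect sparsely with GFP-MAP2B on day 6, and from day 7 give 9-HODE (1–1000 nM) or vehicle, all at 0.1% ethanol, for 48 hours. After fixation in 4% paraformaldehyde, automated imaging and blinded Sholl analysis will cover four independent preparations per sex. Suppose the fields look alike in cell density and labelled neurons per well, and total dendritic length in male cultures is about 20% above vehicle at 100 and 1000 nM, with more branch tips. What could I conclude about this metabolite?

An oxidised lipid could injure cells, so the first consideration is whether damage could produce this morphology. Injury usually shortens, beads and simplifies dendrites, whereas these arbors are longer and have more tips. Fragmentation could add false tips but would hardly add 20% to total length. Selective death of small neurons could raise the average, but it would require a substantial loss: as a rough illustration, removing cells of half the average size would mean losing nearly 30% of the labelled neurons. Similar cell density and labelled counts argue against that, and at most 1 µM lipid in albumin- and antioxidant-containing B27 is a mild exposure.

The reporter is another consideration, because MAP2B overexpression can itself affect dendrites, and brighter cells can reveal more fine branches. However, transfection precedes treatment, and both groups share the construct and ethanol concentration. An artefact would require 9-HODE to change labelling enough to reveal a fifth more arbor. Nothing described suggests this, and intensity can be compared in the existing images.

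The supported conclusion is that 9-HODE, added at nominal concentrations of 100 and 1000 nM, promotes dendritic growth and branching in developing male rat cortical neurons in mixed culture, increasing total length by about 20% between days 7 and 9 relative to vehicle. Similar effects at the two doses are consistent with a plateau, although they do not define potency. The endpoint does not distinguish faster extension from reduced retraction, or a direct neuronal action from one relayed through glia, and it does not establish what endogenous 9-HODE does in the brain. Calling the effect male-specific would require the female results and a treatment-by-sex comparison.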